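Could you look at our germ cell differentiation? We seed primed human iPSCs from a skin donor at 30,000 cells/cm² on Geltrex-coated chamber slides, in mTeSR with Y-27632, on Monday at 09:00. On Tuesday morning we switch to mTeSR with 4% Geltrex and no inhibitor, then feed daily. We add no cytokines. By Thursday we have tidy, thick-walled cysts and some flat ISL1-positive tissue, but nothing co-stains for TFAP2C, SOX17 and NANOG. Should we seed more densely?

Your cells wait until Tuesday for their Geltrex overlay. A 24-hour wait gives epiblast-like or amniotic cysts without germ cell-like cells, and denser seeding will not rescue that. Overlaying at about 2 hours lets amnion-like cells arise alongside neighbours that they induce towards germ cell fate.

On Monday at 11:00, gently change to mTeSR containing 4% Geltrex, mixed cold, and 10 µM Y-27632, which the freshly dissociated cells still need. On Tuesday at 09:00, replace this with overlay lacking the inhibitor. Renew it daily, and repeat your triple stain on Thursday.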